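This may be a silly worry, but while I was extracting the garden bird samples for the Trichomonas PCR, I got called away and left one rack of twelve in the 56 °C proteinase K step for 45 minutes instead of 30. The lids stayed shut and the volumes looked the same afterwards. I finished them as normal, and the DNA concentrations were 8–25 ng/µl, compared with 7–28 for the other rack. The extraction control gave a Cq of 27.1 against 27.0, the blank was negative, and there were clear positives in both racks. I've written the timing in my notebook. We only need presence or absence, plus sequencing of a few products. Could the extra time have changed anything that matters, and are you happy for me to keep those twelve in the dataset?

Yes, keep all twelve. An extra 15 minutes at 56 °C won't have changed anything that matters for detection or sequencing. Proteinase K digestion times are very forgiving, and many protocols run the same step for several hours or overnight. The enzyme doesn't attack DNA, and if anything the longer incubation gives slightly more complete lysis.

Your own checks agree. The concentration ranges are essentially the same, a Cq difference of 0.1 is within ordinary replicate variation, the blank was clean, and both racks gave clear positives. With the lids shut and the volumes unchanged, evaporation isn't a concern either.

There's no need to re-extract or to treat that rack separately in the analysis, and your notebook entry is all the record it needs. Go ahead and choose the strongest, cleanest products from either rack for sequencing.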